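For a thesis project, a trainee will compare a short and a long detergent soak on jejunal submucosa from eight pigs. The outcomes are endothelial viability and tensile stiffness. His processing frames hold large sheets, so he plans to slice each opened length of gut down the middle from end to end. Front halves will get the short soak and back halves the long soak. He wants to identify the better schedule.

**1. What should he change before cutting anything?**

He should cut across the gut. Smooth and wrinkled areas sit beside one another, and an end-to-end slice may send one to each soak. Week-old endothelial cultures can be tens of points more viable on the smooth area, which could outweigh the soak effect without any warning from DNA, collagen or histology. Crosswise pieces contain both areas. He should photograph them with the serosa removed and assign soaks randomly within each pig.

**2. What should he measure after processing?**

He should sample the two areas separately from every piece and follow seeded cells through day 7 at least. Longitudinal and circumferential stiffness also need separate specimens from each area, because a detergent may stiffen one area and barely alter the other.

**3. How does he pick a schedule?**

He computes long minus short within every pig and area, then finds means and confidence intervals across the eight animals. He combines areas only when their differences agree. Support for the area effect is still slim, so he should compare areas under the same soak and check that cell spreading backs his ranking.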